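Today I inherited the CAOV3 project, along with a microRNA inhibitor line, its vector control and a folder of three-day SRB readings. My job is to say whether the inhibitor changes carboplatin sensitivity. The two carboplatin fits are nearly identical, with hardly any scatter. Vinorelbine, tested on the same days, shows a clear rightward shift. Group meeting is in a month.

I am tempted to count vinorelbine as my positive control, but it only tells me that three days suffices for vinorelbine. Carboplatin forms adducts slowly, so I may be staining cells that are arrested and destined to die. That would give beautifully consistent readings while concealing resistance, possibly tenfold or more.

What I need most is a 120-hour exposure alongside a fresh 72-hour one, repeated independently three times. I'll try 3,000 cells per well, verify growth through day five, add lower doses and fix a starting plate. Each line gets normalized to its own untreated wells before I divide the inhibitor IC50 by the vector IC50 at each time.

If the ratio climbs, could unequal growth explain it? I'll compare GR = 2^[log(T/T0)/log(U/T0)] − 1, using treated (T), untreated (U) and starting (T0) signals, and then check colony formation after washout.

I shouldn't promise a shift, since the evidence for masking is thin and the explanation untested. Whatever I find, every ratio on my slide will carry its exposure time.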